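Dear colleague,

When an anti-infective barely beats its vehicle in mice, a hasty reader calls the drug weak. Yet a vehicle of DMSO and polyethylene glycol can itself lower bacterial counts and inflammation, so some of the healing is already done in the controls.

The same reader would discard a sequence that changes RNA splicing no more than a published neutral insert does. But that insert may hide a motif that suppresses the very same splice site. Both mistakes come from measuring against something active and calling it zero. This brings me to your proposal.

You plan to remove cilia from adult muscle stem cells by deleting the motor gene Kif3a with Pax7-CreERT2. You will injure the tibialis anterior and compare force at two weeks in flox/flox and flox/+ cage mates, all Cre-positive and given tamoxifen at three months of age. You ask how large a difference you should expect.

Your zero is a mouse missing one allele, trusted to be inert just as the solvent and the insert are. If that loss matters, expect a smaller difference than the true one, perhaps small enough to make you abandon a sound idea.

With another ciliary gene, Ift88, deleting one copy in these cells can reduce both ciliation and regeneration, so heterozygous controls understate the knockout effect. Kif3a may differ, so please check. Breed from flox/+ parents, use tamoxifen-treated, Cre-positive +/+ littermates as controls, and keep heterozygotes separate. Alongside force, score cilia on about 20 uninjured fibres from each of at least four mice per genotype.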